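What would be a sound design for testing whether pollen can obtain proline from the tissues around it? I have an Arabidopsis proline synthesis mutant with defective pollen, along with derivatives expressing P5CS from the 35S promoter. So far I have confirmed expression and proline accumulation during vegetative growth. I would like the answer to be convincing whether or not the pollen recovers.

A negative answer is convincing only if proline was available while the pollen developed. Vegetative measurements cannot establish that, because 35S-driven P5CS may switch off near flowering. Keeping plants unstressed therefore tilts the test against rescue, and throwing out switched-off lines can empty your collection. Moderate salt watering can recover floral proline without evidently worsening the pollen defect.

First, raise six groups: wild type, untransformed mutant and transgenic mutant, each with and without salt.

Second, irrigate the salt groups with 100 mM NaCl, or 5.84 g per liter, two times a week. Begin at the onset of flowering and continue to the end, even if vegetative expression was strong.

Third, quantify free proline in a minimum of three inflorescence samples from every group, adding separate stage 9–10 anther and pollen samples if possible. Since salt induces native P5CS1, the salted mutant is your key baseline. Failure to rescue is meaningful only when salted transgenics are clearly above it and close to unstressed wild type.

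Fourth, examine flowers that developed under the regime. Cut the concentration if wild-type pollen becomes abnormal, and verify with promoter-GUS plants that the expression pattern is unchanged.

Fifth, record both grain shape and mutant allele transmission through wild-type pistils. For p5cs1 homozygotes heterozygous for p5cs2, complete rescue takes aberrant pollen from almost half to almost none, and transmission from near zero to one half.

Finally, include pollen and tapetum drivers. The former is your positive control. The latter is needed before you speak for all surrounding tissues, since 35S can replenish flowers without rescuing their pollen.

Only one group's work supports the treatment, with no established mechanism or optimum, so verify recovery yourself and do not assume it extends to unrelated transgenes. Lines whose flowers maintain expression and proline unaided do not need it.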